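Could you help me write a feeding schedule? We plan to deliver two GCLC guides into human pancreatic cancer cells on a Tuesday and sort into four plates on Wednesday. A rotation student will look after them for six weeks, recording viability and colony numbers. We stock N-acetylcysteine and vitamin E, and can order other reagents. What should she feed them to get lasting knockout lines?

Order reduced glutathione and β-mercaptoethanol before you transfect. Neither antioxidant on your shelf rescues these knockouts. Without supplements, most die in three to four days, by a route that depends partly on caspases.

On Wednesday, have her fill the plates with DMEM containing 7.5% FBS, 100 µM β-mercaptoethanol and 3 mM reduced glutathione freshly dissolved in water. Glutathione by itself yields almost no colonies. She should keep slow-growing wells, since knockouts lag behind wild type even in this medium, and confirm candidates by immunoblot and sequencing.

Labs do not all get the same result, so schedule one test after expansion. She should wash some cells and split them among plain medium, the full recipe, and 10 µM vitamin E, then read propidium iodide 72–96 hours later. An xCT knockout serves as the control for vitamin E activity. If vitamin E saves your clones, confirm peroxidation with BODIPY C11 and add ferroptosis protection. The expected outcome is survival only in the full recipe, so write it into every feed for all six weeks.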